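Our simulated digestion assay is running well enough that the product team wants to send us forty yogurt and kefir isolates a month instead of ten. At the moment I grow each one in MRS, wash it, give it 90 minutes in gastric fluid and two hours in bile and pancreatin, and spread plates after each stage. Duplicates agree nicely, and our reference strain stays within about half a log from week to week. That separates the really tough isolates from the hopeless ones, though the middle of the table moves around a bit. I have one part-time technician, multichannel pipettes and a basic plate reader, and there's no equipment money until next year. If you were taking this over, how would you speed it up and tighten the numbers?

I'd move to deep-well plates and replace spreading with spot plating, which should save most of your technician's time.

1. Standardize the cultures. Use two MRS passages from frozen stock, harvest at a fixed age, say 18 hours, and match ODs, since growth phase strongly affects acid tolerance.
2. Add 100 microliters of washed cells to 900 of prewarmed gastric fluid, keeping your current timings. Check pH in a spare well with cells, because 0.1 to 0.2 units matters. Use fresh enzymes and one bile lot.
3. At time zero and after each stage, make tenfold dilutions in neutral buffer by multichannel, changing tips each step.
4. Spot 10 microliters in triplicate on well-dried MRS agar and count spots with 3 to 30 colonies. Spread 100 microliters when you need counts below about 300 CFU/mL.
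5. Run twenty isolates plus the reference weekly, so each gets two independent runs a month.

Report log loss relative to that day's reference, in three tiers. With half a log of drift, the middle isolates are probably tied, so save third runs for contenders.

Compare both methods on ten familiar isolates before switching. If counting still limits you, prescreen by regrowth time in the reader, but confirm by plating, because injured cells lag and look like fewer survivors.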